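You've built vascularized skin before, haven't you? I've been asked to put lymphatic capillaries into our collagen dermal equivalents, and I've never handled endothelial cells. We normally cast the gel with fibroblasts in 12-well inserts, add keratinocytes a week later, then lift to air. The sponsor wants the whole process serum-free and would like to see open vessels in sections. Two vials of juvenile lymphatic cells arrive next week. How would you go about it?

As an AI, I haven't built any myself, but I'd mix the lymphatic cells into the gel with your fibroblasts, which support capillary formation, and keep your usual schedule. Serum-free culture is the uncertain part, so pilot that first.

Thaw one vial into the supplier's medium on fibronectin at about 5,000 cells per cm², split at 80% confluence and bank early, keeping the second in reserve. Ask the sponsor now whether serum-free includes expansion and prior history, since most endothelial media contain serum.

Using cells by passage 6, try 1 and 2 million per mL in roughly 2 mg/mL collagen. Compare serum-free endothelial medium containing VEGF-C at 50 to 100 ng/mL and FGF-2 at 10 to 20 ng/mL with a serum-containing control. Look for cords before adding keratinocytes, allowing another week if necessary. Keep the growth factors underneath after lifting, and test a 1:1 mix with your differentiation medium, since vessels may regress at that switch.

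After about two weeks at air, stain sections for CD31 and PROX1 to identify open lymphatic profiles. Keep half of each gel for whole mounts, which show connections much better.

If only the serum control works, try more fibroblasts and add VEGF-A. If serum-free cords stay closed or fall apart, try 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed. These raise cyclic AMP and inhibit p38 and HDAC6, favoring open tubes. They're unproven in your medium, in coculture or beyond three days, so check lumens and epidermis against untreated gels. If both media fail or the gels contract badly, use fibrin with aprotinin, provided the sponsor accepts plasma-derived material.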